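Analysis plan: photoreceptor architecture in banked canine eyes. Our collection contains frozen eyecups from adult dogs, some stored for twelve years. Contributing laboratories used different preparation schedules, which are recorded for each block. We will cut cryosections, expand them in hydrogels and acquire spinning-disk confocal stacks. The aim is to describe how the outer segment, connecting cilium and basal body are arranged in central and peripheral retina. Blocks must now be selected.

Selection will depend chiefly on fixation history. We will use eyecups given 3 hours in 4% paraformaldehyde followed by 24 hours in 2%. Lightly fixed blocks might seem better candidates for expansion, but canine outer segments fixed for only 15 minutes become badly distorted. The longer schedule protects them without appreciably limiting expansion, and a decade of frozen storage need not exclude a block.

Sections of 20 µm will be anchored, gelled and denatured in SDS buffer at 95°C for 90 minutes before expansion and labeling.

Quality control will address two separate questions. For preservation, rhodopsin and cone arrestin images will be compared with adjacent unexpanded sections, because tubulin can appear normal in damaged cells. For scale, the connecting cilium's acetylated tubulin width will be divided by 201 nm, with about 3.8 expected. This assumes that dogs share the mouse reference width.

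We anticipate mild outer segment damage, probably from cutting. Conclusions that depend on fine shape will therefore require confirmation in unfrozen punches fixed the same way.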